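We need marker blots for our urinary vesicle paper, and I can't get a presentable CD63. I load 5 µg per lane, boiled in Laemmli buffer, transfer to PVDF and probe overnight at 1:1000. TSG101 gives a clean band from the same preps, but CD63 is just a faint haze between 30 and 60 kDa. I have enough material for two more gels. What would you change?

Run it without reducing agent. If your Laemmli contains DTT or mercaptoethanol, that's the likeliest problem, because common CD63 antibodies such as H5C6 and TS63 need intact disulfide bonds. The 30 to 60 kDa spread is normal for this heavily glycosylated protein, so you're aiming for a stronger smear, which is perfectly publishable.

For the first gel, use material that hasn't been reduced, add nonreducing SDS buffer, and heat at 70°C for 10 minutes. Low loading is the next suspect, since uromodulin can make up much of the protein in urinary preps, so run 5 µg and, if you can spare it, 15 µg. Include a nonreduced human cell lysate as a positive control, and keep reduced samples several lanes away because the reductant diffuses. Check the datasheet for your antibody's preferred conditions, try 1:500 overnight, and use a sensitive ECL substrate. You can work all this out on lysate first without spending any vesicles.

If the lysate stays faint, change the antibody. If only the vesicles are faint, load more, and look for a heavy uromodulin band around 85 to 100 kDa on a total protein stain.

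Use the second gel for the figure, with separate reduced lanes for TSG101. Should CD63 remain weak, probe the nonreduced lanes for CD9, which is usually abundant in urinary vesicles and serves equally well as a transmembrane marker.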